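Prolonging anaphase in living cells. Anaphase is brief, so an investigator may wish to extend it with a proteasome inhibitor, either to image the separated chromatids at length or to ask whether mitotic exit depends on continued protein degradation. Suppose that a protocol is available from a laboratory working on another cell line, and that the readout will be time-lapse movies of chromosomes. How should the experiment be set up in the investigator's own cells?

Begin by establishing the lead time, because dosing schedules may not transfer. In human U2OS and hTERT-RPE1 cells at 37°C, 20 µM MG132 given at anaphase onset, or 1–2 minutes earlier, produces hours of arrest. In Drosophila S2 cells at 25°C, the same dose at onset permits exit, probably because inhibition rises too slowly. A borrowed schedule can thus make proteolysis look unnecessary.

For a pilot, treat marked metaphase cells alongside a vehicle dish and plot each outcome against the time from treatment to onset. Score whole movies for chromatids that stay separated and condensed long after controls exit, since arrested cells often revert to a metaphase-like state.

Arrest after dosing at onset validates that timing. Normal exits followed by later anaphase arrests reveal a lag and define the window. Metaphase arrests alone call for dosing individual cells at onset, and no arrest suggests inactive or insufficient drug.

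In S2 cells, first try dosing many metaphase cells and keeping those that enter anaphase 30–60 minutes later, allowing for losses to metaphase arrest. For other cells, inhibitors or doses, use the window that the pilot gives.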